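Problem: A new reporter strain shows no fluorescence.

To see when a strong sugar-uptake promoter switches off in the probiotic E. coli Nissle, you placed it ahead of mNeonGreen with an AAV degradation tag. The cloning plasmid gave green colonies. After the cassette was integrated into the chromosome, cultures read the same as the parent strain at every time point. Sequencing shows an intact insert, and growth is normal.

Likely cause: The tag is too fast for one gene copy. A plasmid supplies enough protein to tolerate AAV, but the smaller chromosomal supply is probably destroyed before it matures. mNeonGreen is especially sensitive to tagging, and raising the detector gain will only amplify the background too.

Remedy:

1. Rebuild with ASV. Although nominally slow, it should leave single-copy mNeonGreen a little over half its brightness, with a half-life near an hour.
2. Integrate an untagged version at the same locus and compare both with the parent. If the untagged strain is also dark, investigate expression. If only the ASV strain is dark, raise expression.
3. Arrest translation with chloramphenicol and spectinomycin, provided the strain is sensitive. Read every ten minutes for three hours, subtract background, divide by optical density, and find when the tagged-to-untagged ratio halves.
4. Repeat in each growth phase you need, then confirm that the signal follows a known shutoff.

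Both tags require ClpXP. Results differ between laboratories and may not carry over to Nissle, so rely on the half-life you measure.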